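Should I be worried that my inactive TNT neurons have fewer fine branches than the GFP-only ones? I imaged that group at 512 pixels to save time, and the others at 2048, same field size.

Probably not, because the imaging difference is the likeliest cause. At 512, your pixels are four times wider, so thin branches lose contrast and short or closely spaced ones merge. Across a 300 µm field, for example, that is about 0.6 µm per pixel versus 0.15 µm. You can't compare those counts as they stand.

- For a quick check, downsample several GFP-only stacks to 512, code the files and retrace them. If their counts fall to the inactive TNT level, resolution is enough to explain it. Imaging a few of the same neurons at both settings is an even better test.
- For the real comparison, reimage the inactive group at 2048 with the same objective, z-step, pinhole and detector settings. If the samples have faded, prepare a fresh batch with all groups together.
- If reimaging is impossible, downsample everything and compare only the larger branches. Enlarging the 512 images won't recover the missing detail.

Hold off on comparing active with inactive TNT too, since an undercounted control could create or hide an effect. Only if the deficit survives matched imaging would I look at reporter brightness or the construct itself.

To save time in future, crop the scan tightly around the arbor while keeping the pixel size fixed.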